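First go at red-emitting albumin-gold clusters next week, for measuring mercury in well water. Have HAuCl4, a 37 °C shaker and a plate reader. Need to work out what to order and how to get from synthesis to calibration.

I'll use the standard alkaline BSA prep and measure mercury by quenching.

1. I need to order BSA, NaOH, 10 kDa dialysis tubing, phosphate buffer salts, EDTA, black plates, 0.45 µm filters and a certified mercury standard, and arrange mercury waste disposal. I'll choose BSA that is at least 98% pure and not defatted, since impurities can dim the clusters and bound fatty acids may brighten them slightly, though a fatty acid-free grade also works.
2. For synthesis, I'll mix 5 mL each of 50 mg/mL BSA and 10 mM HAuCl4 vigorously, add 0.5 mL of fresh 1 M NaOH after two minutes (pH about 12), and shake for 12 hours at 37 °C. It should turn brown and glow red under UV.
3. I'll dialyze for 24 hours with three water changes, then refrigerate in the dark.
4. To calibrate, I'll mix 100 µL of clusters in 20 mM phosphate, pH 7.4, with 100 µL of fresh standard (blank and 5 to 500 nM) in triplicate. After 15 minutes I'll read at 650 nm, exciting near 370 nm, and fit the linear part of F0/F against concentration. Fewer clusters give better sensitivity, so I'll try 20- to 200-fold dilutions.
5. I'll check spike recovery in filtered well water at matched pH, using standard additions if it's poor and testing EDTA to mask copper.

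The US drinking water limit is only 10 nM (2 µg/L), possibly below my detection limit, so any safety decision needs an accredited lab's total mercury result.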